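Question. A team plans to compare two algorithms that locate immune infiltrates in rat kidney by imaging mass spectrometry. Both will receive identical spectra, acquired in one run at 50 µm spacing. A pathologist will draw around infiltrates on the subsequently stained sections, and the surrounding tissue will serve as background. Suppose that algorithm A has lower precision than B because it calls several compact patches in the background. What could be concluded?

Model answer. Variation between instrument runs cannot explain the difference, since both algorithms read the same spectra.

The weak point is that a search for examples is being used as a complete census. A person who marks what catches the eye has not certified everything else as empty. When the two are confused, a false alarm and a correct detection of something overlooked receive exactly the same score.

The drawings are the supposed census here, and A's patches could be either kind of call. If they are real infiltrates, A's precision is understated, and the team would prefer B for missing what the pathologist missed. Outlines of human breast tumours can omit entire dense infiltrates, which is reason to suspect the same in rat kidney without assuming it. So far, one can conclude only that A's calls fall within the drawings less often.

To go further, the team should have the disagreements regraded blind. They should pool high-scoring background locations from both algorithms, add equally many random locations, and include some from inside the drawings. A second pathologist should assign grades of 1 to 3 to shuffled crops, with no knowledge of group or algorithm output. If the candidates resemble the random controls, they are probably false positives. If they exceed those controls in a one-sided rank-sum test and resemble the drawn infiltrates, the reference has omissions. The team should then rescore, once with reviewed locations corrected and once with disputed ones excluded, and treat the contest as unresolved if the ranking shifts.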